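Anyone selecting antibody-like proteins on cultured cells would assume that whatever sticks has bound a cell. But cells lay down matrix around themselves, and matrix binders come out in the same harvest, unless they are first removed on cell-free matrix. Whenever a method samples a target together with its surroundings, the target gets credit for both.

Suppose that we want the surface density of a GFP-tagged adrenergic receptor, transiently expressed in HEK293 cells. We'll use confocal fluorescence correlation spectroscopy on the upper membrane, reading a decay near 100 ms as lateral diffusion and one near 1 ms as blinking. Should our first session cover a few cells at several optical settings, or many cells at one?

Our method also samples more than its target, and extra cells would only repeat any misattribution. The membrane is 10 nm thick, while the focus is about 2 µm long, so the cytoplasm is our matrix. Receptor on internal membranes happens to cross the focus in about a millisecond, and needs no free GFP to give a signal. Call that blinking, and you count those molecules at the surface, overstating its density.

So take the few cells. We can't subtract a living cytoplasm on a separate plate, but we can distinguish its motion. Fit slow two-dimensional plus fast three-dimensional diffusion, multiplied by a photophysics term started at 5–10 µs. Then double the pinhole diameter. If the millisecond time lengthens, it is diffusion, and that component should stay out of your surface count. If it barely changes, treat it as photophysics.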